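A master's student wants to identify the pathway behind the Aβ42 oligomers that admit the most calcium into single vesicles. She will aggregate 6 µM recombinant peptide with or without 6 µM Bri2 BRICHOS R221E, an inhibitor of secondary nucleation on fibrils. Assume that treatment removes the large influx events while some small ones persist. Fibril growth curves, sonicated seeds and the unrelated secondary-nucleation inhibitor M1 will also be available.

**1. Has she shown that the large events come from secondary nucleation?**

No. In vesicle assays of recombinant Aβ42, this chaperone also suppresses the activity of the strongest oligomers once they exist. Their signal would drop whichever route had made them.

**2. Which control exposes this?**

She should split an untreated midpoint aliquot, incubate the halves briefly with 6 µM BRICHOS or buffer, and assay them beside BRICHOS alone, scoring each event size separately. With little time for new aggregation, a drop reveals action on existing material. An unchanged count would favour reduced formation, to be confirmed with seeds.

**3. After a drop, how should she establish origin?**

She needs three concordant results. She should jointly fit event counts and fibril curves at 2, 3 and 5 µM, allowing primary nucleation. She should compare unseeded reactions with 1.5% seeded ones, which favour secondary products. She should also test 0, 5 and 20 µM M1 against 3 µM peptide. If these agree, she names the route, and otherwise she reports only that activity was lost.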